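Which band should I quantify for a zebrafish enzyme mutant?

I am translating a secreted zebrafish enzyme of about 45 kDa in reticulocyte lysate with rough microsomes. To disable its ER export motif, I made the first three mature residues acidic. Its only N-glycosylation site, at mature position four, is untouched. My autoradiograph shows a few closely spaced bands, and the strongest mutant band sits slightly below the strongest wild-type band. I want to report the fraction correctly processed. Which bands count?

One N-glycan adds about 2–3 kDa, and a retained signal peptide adds about 0.11 kDa per residue, so position alone cannot tell you how a band was processed.

Your mutant may be normally cleaved but unglycosylated. Acidic residues between the cleavage site and a nearby sequon can prevent glycosylation even though the sequon is intact. Wild type can carry the glycan despite binding its export receptor right beside it during translation. Assign the bands before counting them:

1. Change the acceptor asparagine to glutamine to make a glycan-free standard. Combine that change with your acidic mutation for a double mutant, and separately with a cleavage-blocking mutation for an uncleaved standard.
2. Translate all five constructs and compare them with and without proteinase K. Interpret the protected bands, since untranslocated precursor can pass for glycoprotein.
3. Run them side by side until the 17 or 26 kDa marker leaves the gel.
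4. If your mutant aligns with both the glycan-free standard and the double mutant, below wild type, it is cleaved and unglycosylated. If it runs above the double mutant, it has a glycan. If the double mutant and glycan-free standard differ, use the uncleaved standard to separate failed cleavage from a charge effect.
5. Digest with Endo H. Wild type should fall to about the level of an unglycosylated mutant, which should stay put. A mutant that shifts down was glycosylated.

If the glycan is missing, confirm that the glycan-free standard still binds the receptor and is secreted before blaming any defect on the motif. Compare both motifs in that background, because removing the site can itself strengthen receptor crosslinking.

Some acidic mutants keep their glycan. The evidence for loss is limited to comigration in vitro, and results are mixed across labs, so let your own standards and digest decide.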